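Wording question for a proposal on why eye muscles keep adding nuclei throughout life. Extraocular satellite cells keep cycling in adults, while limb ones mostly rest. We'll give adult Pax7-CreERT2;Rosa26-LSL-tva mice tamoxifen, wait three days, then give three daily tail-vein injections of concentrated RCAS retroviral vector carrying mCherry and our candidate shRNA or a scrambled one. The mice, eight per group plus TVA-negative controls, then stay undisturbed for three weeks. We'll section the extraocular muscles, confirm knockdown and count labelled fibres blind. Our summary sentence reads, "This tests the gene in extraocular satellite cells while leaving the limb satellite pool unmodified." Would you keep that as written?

An mCherry-positive fibre in an eye muscle shows that a transduced cell contributed to it. Your sentence goes further and says where transduction did not happen. For that to hold, either delivery, receptor expression or susceptibility to infection must exclude the limb.

Tail-vein delivery is systemic, and Pax7-CreERT2 will switch on TVA in satellite cells throughout the body, so neither of the first two does. TVA-negative mice test receptor dependence, the scrambled hairpin controls for vector effects, and blind counting protects the comparison, but none reports on the limb. All the selectivity rests on RCAS favouring dividing cells. That should enrich for extraocular cells, and leaving the mice undisturbed avoids widespread activation by injury or exercise. Needle damage is confined to the tail, and RCAS does not spread productively in mouse cells, so continuing infection over the three weeks is not a serious concern.

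However, a pool that mostly rests still contains some dividing cells, and any that cycle during the three dosing days could acquire a permanent insertion and pass it to their descendants. The preference of avian retroviruses for dividing cells is also not absolute. Limb transduction may well be low, but sectioning only eye muscles cannot show that. This would not undo the extraocular result, although it leaves "unmodified" unsupported.

I would change the sentence to "This tests the gene in extraocular satellite cells using a vector expected to favour them over the largely quiescent limb pool, with limb transduction measured in the same animals." Take a hindlimb muscle at the planned harvest and score mCherry in Pax7-positive cells and fibres. If labelling is rare, report that the limb was largely spared and give the figure. If it is appreciable, describe the manipulation as systemic and drop the claim of selectivity.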